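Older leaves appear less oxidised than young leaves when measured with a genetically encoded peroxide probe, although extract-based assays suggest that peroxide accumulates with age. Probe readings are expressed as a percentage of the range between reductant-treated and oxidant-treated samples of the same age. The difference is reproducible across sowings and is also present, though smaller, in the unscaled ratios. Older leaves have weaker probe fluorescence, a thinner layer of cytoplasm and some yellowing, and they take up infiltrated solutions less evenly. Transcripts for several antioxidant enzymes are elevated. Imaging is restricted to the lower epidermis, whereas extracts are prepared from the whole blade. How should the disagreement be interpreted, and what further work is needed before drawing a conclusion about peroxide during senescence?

The measurements need not conflict, because they sample different pools. The probe reports the balance of oxidation and reduction in one compartment of the epidermis, presumably the cytosol. Extracts are dominated by mesophyll and include organelles and apoplast. The likeliest interpretation is a modest local decrease in probe oxidation, exaggerated by calibration. Elevated antioxidant transcripts fit this, but do not demonstrate greater activity.

The smaller difference in unscaled ratios makes calibration the first thing to check. Incomplete reduction in old leaves would raise the lower endpoint and understate oxidation, whereas incomplete oxidation would overstate it. Compare the raw endpoints between ages, then vacuum-infiltrate small discs with 10 to 20 mM DTT, wash, and apply 10 mM peroxide, following the same cells until more time or reagent has no effect. If the endpoints converge and the gap shrinks, uptake was contributing.

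Include a mock infiltration at each age, because DTT can itself oxidise a probe such as HyPer7 when redox balance is altered, probably through reductive stress. If it fails to reduce the probe in old leaves, reject that endpoint even if stable. Use an explicitly young-leaf-referenced scale if the maxima agree, or ratios relative to young mock-treated leaves if they differ.

The unscaled difference could also be biased, and reproducibility would not reveal that. Weak fluorescence from thin cytoplasm is vulnerable to the autofluorescence of senescing tissue, especially under violet excitation, which makes a HyPer-type probe appear reduced. Subtract each channel's background using age-matched plants without the probe, and check whether the ratio tracks brightness within each age. A difference that disappears after correction was optical.

The extracts need equal scrutiny, since pigments, phenolics and ascorbate interfere with common assays and change with age. Use rapidly frozen tissue, count only catalase-sensitive signal, and measure recovery of a peroxide spike at each age. Express results per area as well as fresh weight.

If both trends survive, image mesophyll and organelle-targeted probes in about six plants per stage, staged by chlorophyll content, using opposite leaf halves for imaging and extraction. Recovery after a peroxide pulse will test reducing capacity, and cerium chloride staining can localise peroxide if imaging fails. Until then, the evidence supports only lower apparent probe oxidation in the older epidermis, with no general conclusion about peroxide during senescence.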